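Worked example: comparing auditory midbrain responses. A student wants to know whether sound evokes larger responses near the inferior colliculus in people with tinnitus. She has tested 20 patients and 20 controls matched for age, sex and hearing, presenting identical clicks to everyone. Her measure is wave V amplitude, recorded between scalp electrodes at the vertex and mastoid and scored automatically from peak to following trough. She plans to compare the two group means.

Before comparing amplitudes, ask how each number was obtained. When a collicular response comes from fMRI, someone must outline the nucleus and choose voxels within it. Hand-drawn and template outlines can then give different group results, because the boundary may affect patients more than controls. Such data call for varying the outline separately from voxel selection.

This student's numbers come from a pair of scalp electrodes. There is no outline to draw and there are no voxels to rank, so that concern does not arise. Her planned comparison is appropriate.

She should take one amplitude per person, apply the same artifact criteria to everyone, and plot both distributions. If they show no severe skew or outliers, she can use Welch's t-test. The effect is the patient mean minus the control mean, and its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its size.

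She then reports both means and the difference with its 95% confidence interval, describing it as a difference in wave V amplitude.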